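Read hastily, a positive qPCR result in several thymus cell types says that all of them make a transgene's protein. The assay, however, detects RNA from either strand, and noncoding transcripts may account for some of those positives.

Similarly, the liquid left after decanting a very salty detergent extraction looks like pure extract, although it can include a watery bottom layer. Each measurement admits something that its label leaves out.

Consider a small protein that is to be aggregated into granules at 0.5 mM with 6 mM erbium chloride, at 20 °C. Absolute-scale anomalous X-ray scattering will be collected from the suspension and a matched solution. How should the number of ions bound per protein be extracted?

Here too, an inclusive signal must answer a narrow question, and any uncounted contributor will swell the result. Bound erbium answers to the coding RNA or true extract. Salt concentrated within granules, which the matched solution cannot mimic, would be the extra, and would suggest sites that do not exist.

With peptide aggregates, a homogeneous-sphere fit assigns all metal to binding and can overshoot about tenfold, probably for this reason. For a protein, that is a suspicion to test. Fit spheres containing protein–erbium complex, a distinct erbium chloride phase and water, and read the stoichiometry from the complex alone. Because scattering cannot separate these uniquely, assay washed pellets for metal by ICP-OES and protein by ultraviolet absorbance. If salt matters, their ratio should fall well below a homogeneous fit's.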